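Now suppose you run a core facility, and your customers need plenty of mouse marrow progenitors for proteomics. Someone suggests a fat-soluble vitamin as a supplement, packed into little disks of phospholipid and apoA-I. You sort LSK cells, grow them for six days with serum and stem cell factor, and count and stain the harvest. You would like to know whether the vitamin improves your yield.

Run dose-matched empty disks as well as buffer, and judge the vitamin by loaded divided by empty. Empty divided by buffer tells you what the packaging did. Do this for total cells and absolute LSK numbers, because bare disks can increase both, even without detectably stabilizing β-catenin. You may remember that HDL holds progenitors back in fat-fed mice or after LDL stimulation, but that does not predict what it does alone in your dish. The evidence is still sparse, so check it yourself, or you may thank the vitamin for cells the disks gave you.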